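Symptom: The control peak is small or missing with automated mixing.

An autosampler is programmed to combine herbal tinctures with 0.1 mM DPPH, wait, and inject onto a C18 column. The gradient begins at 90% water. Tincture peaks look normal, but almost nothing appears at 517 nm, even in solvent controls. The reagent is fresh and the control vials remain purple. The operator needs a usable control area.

DPPH is partly converted to DPPH-H during water-rich separations, however the vial was mixed. Even 1 mM can disappear, so remaking the dilute reagent will not help.

Program six injections of DPPH alone, evenly spaced from 0.5 to 3 mM, with the gradient and injection volume unchanged. For each, divide the 517 nm radical area by the 330 nm DPPH-H area. Set the concentration after mixing to lie where this ratio has levelled off, excluding detector saturation. Expect roughly 2.5 mM, but trust your own series, since thresholds vary.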